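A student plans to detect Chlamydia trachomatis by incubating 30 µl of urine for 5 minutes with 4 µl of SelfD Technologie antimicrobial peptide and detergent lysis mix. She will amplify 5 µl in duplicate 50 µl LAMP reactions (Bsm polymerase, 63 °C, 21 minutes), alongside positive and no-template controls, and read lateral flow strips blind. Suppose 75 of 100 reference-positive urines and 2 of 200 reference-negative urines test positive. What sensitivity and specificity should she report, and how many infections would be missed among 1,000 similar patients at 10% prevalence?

She should report 75% sensitivity and 99% specificity, and expect about 25 missed infections per 1,000 patients.

Sensitivity is 75/100, with a 95% confidence interval of roughly 66–83%. Specificity is 198/200, with an interval of roughly 96–100%. At 10% prevalence, 100 of the 1,000 patients are infected, of whom 75 would test positive and 25 negative. Among the 900 uninfected patients, about 9 would test falsely positive.

One might wonder whether peptide and detergent carried into the reaction suppress amplification. The lysis mix makes up 4 of 34 µl and is then diluted tenfold, leaving it at about 1.2% of its stock strength. More importantly, that carryover is the same whenever this protocol is used. Any positives it hides are already counted among the 25 misses, so her estimates need no correction.

For these patients, a positive strip would be correct about 89% of the time (75/84), and a negative strip about 97% of the time (891/916).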